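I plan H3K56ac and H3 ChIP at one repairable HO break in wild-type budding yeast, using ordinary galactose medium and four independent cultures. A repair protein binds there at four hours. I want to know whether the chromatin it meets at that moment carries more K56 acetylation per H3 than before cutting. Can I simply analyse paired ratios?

This resembles a risky design, in which a quantity present is used to estimate a rate of arrival. Unseen removal then makes the rate look too low. At repaired breaks, sirtuins appear to erase H3K56ac so fast that deposition goes undetected unless they are inhibited.

But that error needs a claim about deposition, and you are asking what the protein encounters. An acetyl group that has already been removed is rightly left out of your answer, so keep your cultures as planned.

For each sample, divide H3K56ac IP/input by H3 IP/input. Take the log of the four-hour value over the starting value within each culture, and report the mean of the four with its confidence interval. A tight interval around zero would mean that the protein meets little or no extra acetylation.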